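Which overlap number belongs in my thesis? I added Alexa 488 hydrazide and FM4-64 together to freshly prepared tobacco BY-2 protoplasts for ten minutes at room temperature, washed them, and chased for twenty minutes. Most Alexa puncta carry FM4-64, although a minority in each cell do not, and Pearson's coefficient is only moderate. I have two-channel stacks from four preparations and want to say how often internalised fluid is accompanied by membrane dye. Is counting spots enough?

Counting is enough, and the stacks you already have will do.

The time to distrust a ten-minute warm labelling is when the dyes must pass through a cell wall. They may emerge at different times, leaving early endosomes with one colour, which is why intact walled cells should get roughly 45 minutes on ice with both dyes first. Fresh protoplasts have had that barrier digested away. Their membranes met your two dyes at once, so your pulse is appropriate.

Identify Alexa puncta using a consistent threshold, and score each for FM4-64 above local background. Your number is the count positive for both divided by the total Alexa count. Work it out cell by cell, then show the mean for each preparation. Use unstained and single-dye samples to set thresholds, and make sure moving spots stay aligned between channels.

Report the minority as Alexa-positive compartments without detectable FM4-64. List Pearson's coefficient as its own measurement. Two dyes can share nearly every endosome in varying proportions, so a moderate correlation does not contradict your counts.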